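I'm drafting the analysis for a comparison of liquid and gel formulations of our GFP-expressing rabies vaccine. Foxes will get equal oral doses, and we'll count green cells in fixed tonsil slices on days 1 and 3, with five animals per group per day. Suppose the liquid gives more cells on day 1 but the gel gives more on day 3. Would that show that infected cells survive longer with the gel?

Your groups may differ in when infection begins, and you're comparing them through a signal that needn't last as long as infection does. Where detectability declines with age, the group that starts later can look more persistent simply because its members are younger at sampling.

GFP in fox tonsils is such a signal. It tracks viral nucleoprotein (N) on day 1, but over the next two days N accumulates, and some brightly stained cells have no detectable GFP. This is probably because inclusions preserve N while free GFP is lost. Both day 3 counts are liable to be low, and if the gel delays infection, the liquid group could lose more from view. You could get your crossover with no difference in cell survival.

Let N immunostaining decide which cells are infected. No established correction factor can rescue the green counts, so stain every group with anti-N and a red secondary, and search the slices in red. Apply one threshold, based on unvaccinated and secondary-only controls, then annotate each N-positive cell for GFP. Report the N-only fraction by formulation and day. If the gel's advantage disappears in N counts, suspect reporter loss. If it remains, conclude that more infected cells are present on day 3, leaving open whether they arose later or survived longer.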